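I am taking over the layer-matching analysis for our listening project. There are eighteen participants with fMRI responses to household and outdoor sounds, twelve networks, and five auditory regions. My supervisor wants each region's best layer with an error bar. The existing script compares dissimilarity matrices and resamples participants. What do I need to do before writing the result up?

Above all, I must assign layers with ridge regression as well as the script's representational similarity analysis. In auditory fMRI, each gives reproducible group assignments, yet they agree only weakly, and resampling participants under one cannot show that.

Across my 60 network-region pairs, I'll correlate average depths between participant halves for each metric, then between metrics. Agreement well below both reliabilities means my layers depend on the method. I'll label each exact layer with its metric and claim only the shared ordering, perhaps just that non-primary regions lie deeper than primary cortex.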